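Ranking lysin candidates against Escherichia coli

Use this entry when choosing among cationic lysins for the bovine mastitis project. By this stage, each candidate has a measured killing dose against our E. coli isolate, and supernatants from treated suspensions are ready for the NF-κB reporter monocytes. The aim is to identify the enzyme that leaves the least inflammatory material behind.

1. Rank candidates using unfiltered supernatants. A 0.22 µm membrane can erase the response, possibly by catching lysin-bound aggregates, and make an inflammatory candidate look mild.
2. Before dosing cells, neutralize the lysin in a sample and plate 100 µL. Require no colonies after at least overnight incubation at 37°C, because survivors can kill monocytes. Treat harder if any appear.
3. Run a filtered aliquot beside each supernatant, only to measure loss. Evidence across enzymes is scant, so each needs its own check. Where the filtrate reads lower, trust the unfiltered value.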